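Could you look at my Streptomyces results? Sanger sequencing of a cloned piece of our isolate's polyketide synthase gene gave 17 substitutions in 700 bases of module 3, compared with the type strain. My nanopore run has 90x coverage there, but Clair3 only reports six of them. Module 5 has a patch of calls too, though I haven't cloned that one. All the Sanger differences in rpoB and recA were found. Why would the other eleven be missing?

My best bet is that reads are being misassigned between modules 3 and 5. PKS modules can be nearly identical, and where a repeat is also dense with variants, Clair3 can call some and silently miss their neighbours. Your clean rpoB and recA results argue against a general calling problem. There are three possibilities worth checking, in this order:

1. The reads map to the wrong module. If your isolate's module 3 resembles the type strain's module 5, perhaps through gene conversion, shorter reads can land on either. Real variants are then diluted or lost through low mapping quality, while false ones can appear in module 5, even though depth looks healthy. Use only reads anchored in unique flanking sequence, checking that enough remain and that they agree.

2. The clone is not purely module 3. The primers may have amplified another module or produced a PCR chimera, especially if the missing eleven sit in one block. Reamplify with a proofreading polymerase, GC buffer, fewer cycles and primers outside the repeat, then sequence the product directly.

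3. Clair3 saw them but rejected them. Dense clusters can get low scores or heterozygous calls that a later filter removes. Check the unfiltered VCF, and confirm that the model matches your basecaller. The precise haploid mode also discards heterozygous calls.

The quickest test is to open both modules in IGV and inspect base counts at the eleven positions. Mixed bases or low mapping quality point to misassignment. If long, anchored reads all lack the eleven, suspect the clone. If nearly all reads carry them, it is the calling. Also align your Sanger sequence to module 5 to see whether the eleven match its reference bases or its patch of calls.

Try calling again with Medaka, using the model matching your basecaller. It may recover the eleven, though that isn't assured. Most other callers can miss the same sites as Clair3, so their agreement proves little.

To settle it, assemble the reads with Flye, polish with Medaka and BLAST the clone against the assembly. A full match in module 3, supported by spanning reads, confirms all 17, whereas a match that switches modules partway indicates a chimera. I would treat module 5 as unresolved and hold off cloning it until then, as those calls may disappear or missed ones may emerge.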